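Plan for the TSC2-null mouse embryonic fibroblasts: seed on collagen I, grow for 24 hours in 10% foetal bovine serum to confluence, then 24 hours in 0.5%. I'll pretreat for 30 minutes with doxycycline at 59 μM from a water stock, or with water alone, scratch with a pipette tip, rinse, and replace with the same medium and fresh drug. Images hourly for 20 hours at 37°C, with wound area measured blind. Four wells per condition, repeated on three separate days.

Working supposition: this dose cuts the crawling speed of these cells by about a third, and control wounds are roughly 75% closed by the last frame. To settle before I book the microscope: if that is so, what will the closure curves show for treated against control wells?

The scratch assay works best with adherent cells that become quiescent at confluence in low serum, so that filling the gap reflects crawling. Your fibroblasts should adhere and crawl well on collagen, but quiescence is less certain. Loss of TSC2 keeps mTORC1 active without growth factors, and commonly used lines also lack p53, so some division may continue. Doxycycline at 59 μM can inhibit mitochondrial translation and slow that growth.

How much could that matter? After a day in 0.5% serum at confluence, division should be reduced, and over 20 hours much of it will occur behind the edge without directly covering the gap. Suppose, as a rough and fairly generous estimate, that it supplies 15 of the 75 percentage points of control closure. Cutting the remaining 60 by a third gives 55% closure if division is untouched and 40% if it stops entirely. That shifts the size of the effect, but leaves the treated curve clearly below the control. A complete, immediate arrest is also unlikely, because existing mitochondrial proteins take time to be depleted.

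Cell death could exaggerate the gap too, since these cells tolerate metabolic stress poorly. However, it would take substantial loss from the monolayer, which is unlikely with this short exposure in ordinary glucose-containing medium, and rounding or detachment would be obvious in your images.

On your supposition, expect the curves to separate within the first several hours, with the treated slope about two-thirds of the control slope. At 20 hours, treated wounds should be roughly 50% closed against 75%, leaving about twice as much open area for similar starting widths. Controls will not have closed, so there is no ceiling to hide the difference. Go ahead and book the microscope. Compare slopes as area covered per unit wound length, and use the same images to check for mitoses and dying cells near the edge.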